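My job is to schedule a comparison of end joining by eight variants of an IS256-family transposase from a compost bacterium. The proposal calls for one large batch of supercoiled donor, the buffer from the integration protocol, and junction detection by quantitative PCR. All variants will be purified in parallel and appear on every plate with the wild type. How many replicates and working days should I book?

Plate-to-plate drift would be the standard objection, but having every protein on every plate takes care of it.

What I cannot yet justify is committing the whole series to a substrate form that nobody has checked for this step. Enzymes that work in stages can want one form early and another late. If the chosen form holds the measured stage below detection, replication merely repeats the blank.

The untested choice here is supercoiled donor. Should it suppress joining, wild type and variants could all sit at background, and I would lose the differences I am meant to measure. Any replicate number calculated from that scatter would be meaningless.

I have grounds to check, because ISCth4, in the same family, integrates best into supercoiled DNA but yields detectable Figure-eight junctions only from linearized donor. That evidence comes from endpoint PCR, offers no fold difference, and may not extend to my protein.

I will book a two-day pilot before anything else. Donor cut once in the backbone, ahead of enzyme addition, will be the main substrate, with equal supercoiled donor for comparison. Each gets a triplicate time course with submicromolar wild type, plus a no-protein control. I will cut the supercoiled samples after stopping them so that amplification is comparable. If linear donor performs better, I will digest enough for the whole series, and set the replicates and days from its signal and scatter.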